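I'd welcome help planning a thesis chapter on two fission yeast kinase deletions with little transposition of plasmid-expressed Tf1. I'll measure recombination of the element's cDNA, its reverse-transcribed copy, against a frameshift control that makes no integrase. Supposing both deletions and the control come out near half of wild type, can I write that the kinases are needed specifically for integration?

That would not be enough. Plasmid-expressed Tf1 in fission yeast keeps roughly two-thirds of its recombination when integrase is present but cannot catalyze, so half falls short of what a clean catalytic block allows.

Run intact, frameshift and active-site elements beside your deletions, with one reporter and three or more independent isolates apiece. Confirm that both controls transpose at background and that the dead integrase accumulates normally. After four days of liquid induction, count recombinants per viable cell. Use the active-site control as your reference if it is consistently higher, letting replicate variation set the cutoff. Measure cDNA in a deletion that falls below it. Blot both strains for integrase and the structural protein Gag, and set aside either strain if one protein is at half of normal or less.

The student wrote back, "Do we know why a dead enzyme beats no enzyme?"

The expert replied, "Probably the protein helps recombination without doing any chemistry, though differences between reporter constructs could account for some of the gap. Sharing one reporter removes that complication, so make the matched plasmids before drafting the claim."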